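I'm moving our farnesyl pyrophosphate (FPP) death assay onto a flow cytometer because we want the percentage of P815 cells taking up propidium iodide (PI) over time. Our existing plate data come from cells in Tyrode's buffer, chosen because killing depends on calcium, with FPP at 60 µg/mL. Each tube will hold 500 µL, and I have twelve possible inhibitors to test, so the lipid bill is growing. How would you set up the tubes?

Incubate each tube with FPP in calcium-free saline for 10 minutes, and only then trigger death with 2 mM CaCl₂. FPP can precipitate when it enters a calcium-containing buffer, in a tube just as in a well, even if the stock is calcium-free. With calcium added last, expect a response from around 10 µg/mL, where Tyrode's takes 30–60.

1. Wash the cells twice in calcium-free PBS. Put 500,000 in each tube, in 400 µL of 0.9% NaCl with about 2.5 µg/mL PI.
2. Preincubate with inhibitor or vehicle for 20–30 minutes, then acquire a baseline. Avoid potassium-rich diluents, which delay or block death.
3. Mix in 100 µL of 5× FPP in saline. For the pilot, use final doses of 6, 9, 12, 18 and 30 µg/mL, because the response is steep.
4. Wait 10 minutes, staggering the tubes so that all get the same delay.
5. Mix in 10 µL of 100 mM CaCl₂. Magnesium will not substitute.
6. Acquire a small volume immediately and at fixed intervals for an hour. Plot the PI-positive percentage, using a scatter gate wide enough to retain dying cells.
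7. Test the inhibitors at the lowest reproducible dose, probably 12–30 µg/mL.

Include FPP-only and calcium-only tubes, which should remain at baseline, and use 100 µM triphenylphosphine oxide as a protective control. Examine a drop under the microscope for precipitate, and make sure any hit is not merely chelating calcium.

Precipitation is a likely but unproven reason for the saving, since saline and Tyrode's differ in other ingredients too. Run both addition orders in saline during the pilot to check. If you later need potency under tissue conditions, keep calcium present throughout.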